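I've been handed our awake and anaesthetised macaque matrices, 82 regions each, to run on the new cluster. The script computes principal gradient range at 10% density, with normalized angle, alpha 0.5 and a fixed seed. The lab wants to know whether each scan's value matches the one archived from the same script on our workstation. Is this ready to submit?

Heavy pruning followed by a compressive transform gives me pause, because it can make distinct states look similar. That is probably why these defaults can miss anaesthetic contraction on a coarse atlas. If I were testing for contraction, I'd plan cosine and 50–90% density runs too, leaving alpha alone.

But that weakness only misleads someone drawing an inference between states. I'm comparing each scan with itself on two machines. Whatever contrast the script loses, it should lose equally on both, and changing the kernel would make the archive useless as a reference.

I'll submit it unchanged, with the same seed, and check that each range agrees within numerical tolerance.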